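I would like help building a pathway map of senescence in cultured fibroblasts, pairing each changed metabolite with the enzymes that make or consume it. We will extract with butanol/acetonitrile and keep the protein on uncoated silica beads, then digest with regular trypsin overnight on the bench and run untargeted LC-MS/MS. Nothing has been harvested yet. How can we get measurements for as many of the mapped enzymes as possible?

Change the digest first, because your map can only use enzymes you detect. On these beads, expect roughly a quarter more proteins from the rapid protocol than from room-temperature overnight trypsin, though that figure rests on one cell line.

Adopt it whole: heat-stable rapid trypsin at 1:25, the supplier's buffer with 5 mM TCEP and 20 mM chloroacetamide, and 60 minutes at 60 °C and 1,000 rpm. Missed cleavages will rise, but identifications and sequence coverage matter more here. Digest every sample this way, then map the enzymes to your metabolites.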